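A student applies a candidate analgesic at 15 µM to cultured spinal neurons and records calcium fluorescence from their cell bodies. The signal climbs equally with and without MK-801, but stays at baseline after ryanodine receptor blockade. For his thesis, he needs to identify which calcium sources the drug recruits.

**Has he excluded NMDA receptor influx?**

He has not. Store release can dominate somata while substantial entry goes unseen, probably in neurites.

**How should he change the imaging?**

He should repeat both blocker tests across several concentrations, quantifying neurites and the whole field alongside somata.

**What if MK-801 still appears ineffective?**

Neurite imaging is not validated for excluding influx, so he should measure ten-minute ⁴⁵Ca uptake with and without MK-801, subtracting matched drug-free controls. Blocked uptake reveals NMDA receptor involvement despite an unchanged somatic signal.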